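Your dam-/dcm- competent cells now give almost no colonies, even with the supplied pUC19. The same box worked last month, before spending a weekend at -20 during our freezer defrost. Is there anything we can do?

Unfortunately, the weekend at -20 has almost certainly ruined their competence, and returning them to -80 will not restore it. Failure with pUC19 points to the cells, so replacing the box is the quickest reliable fix. In the meantime, you have two options:

1. If you need just one clone of an intact plasmid, try a whole tube with 100 to 500 ng, recover for an hour in SOC and plate everything. This is not worth trying with ligations.
2. Make fresh competent cells from the survivors. Streak on LB, grow a colony to an OD600 of about 0.4, chill and pellet. Hold in half a volume of ice-cold 100 mM calcium chloride for 30 minutes, then pellet and resuspend in one-twentieth of the original volume with 15% glycerol added. Efficiency will be modest, but usually enough for intact plasmid. Keep passages few, because dam mutants accumulate mutations.

Test any other competent cells that shared the move with pUC19 before relying on them. At the next defrost, keep them buried in dry ice or borrow space in another -80 freezer.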